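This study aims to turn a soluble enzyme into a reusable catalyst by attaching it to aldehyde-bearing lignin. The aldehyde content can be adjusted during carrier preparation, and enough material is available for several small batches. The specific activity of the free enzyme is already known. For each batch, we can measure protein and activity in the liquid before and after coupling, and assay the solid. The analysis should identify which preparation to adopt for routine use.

**Rationale.** Sparse reactive groups are customary because they limit distortion from multipoint attachment. That reasoning requires an inert surface between the groups. On lignin, fewer groups can mean far less activity, probably because the enzyme is inactivated on uncovered hydrophobic patches. The design therefore begins with a heavily functionalized carrier.

**Conditions.** The reference batch will carry about 1.5 mmol/g of aldehyde, with one lower and one higher density for comparison. Contact time will be identical, and loading will be fixed at 5 mg protein per gram.

**Control.** Carrier quenched with sodium borohydride will receive enzyme in parallel. Whatever it retains will be counted as noncovalent binding.

**Outcomes.** Selection will depend on activity per gram of washed solid. Recovered activity will be the specific activity of bound enzyme divided by that of free enzyme. Yield will be offered activity minus supernatant activity, all divided by offered activity. Yield will not decide the ranking, since it can approach 100% for good and bad carriers alike.

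**Decision rule.** The combination of high yield, low recovery and strong control binding will trigger masking of the backbone. Carrier will spend a night in 10 mg/mL polyethyleneimine at pH 10, followed by borohydride reduction, washing and one hour with enzyme in 10 mM phosphate at pH 8. Glucosamine grafting followed by periodate oxidation is the covalent alternative. Ethanol, glycerol and detergents in the binding buffer are unlikely to help and will be omitted.

**Verification.** Reversibly bound preparations will be extracted first with 3 M sodium chloride and then with ethanol, and the extracts examined by electrophoresis. Release that requires ethanol will be read as persistent hydrophobic contact. Unextracted catalyst will be followed through repeated reactions.

**Limits.** Support for the density trend is narrow, with no established optimum or benefit beyond 1.9 mmol/g. It may not apply to enzymes activated by hydrophobic surfaces, including many lipases. If recovery remains negligible after coating, we will change carriers.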